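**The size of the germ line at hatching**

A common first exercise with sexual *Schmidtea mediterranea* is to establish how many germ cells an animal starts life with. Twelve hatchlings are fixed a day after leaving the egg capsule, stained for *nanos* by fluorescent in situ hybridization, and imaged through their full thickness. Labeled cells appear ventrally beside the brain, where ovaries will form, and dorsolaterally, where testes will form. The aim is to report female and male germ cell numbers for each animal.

Stain for *piwi-1* alongside *nanos*, and count a cell only when both signals surround one DAPI-stained nucleus in a single confocal section. Roughly 60% of anteroventral *nanos*-positive cells lack *piwi-1* at this age, so *nanos* alone inflates the female total about 2.5-fold. Male totals are unaffected. The extra cells are probably somatic, although their identity is unconfirmed. Tally them separately, after checking that neoblasts at the same depth show clear *piwi-1*. Do not substitute *klf4l*, which misses nearly half the female germ cells. These proportions rest on limited evidence, so measure them in your own animals.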